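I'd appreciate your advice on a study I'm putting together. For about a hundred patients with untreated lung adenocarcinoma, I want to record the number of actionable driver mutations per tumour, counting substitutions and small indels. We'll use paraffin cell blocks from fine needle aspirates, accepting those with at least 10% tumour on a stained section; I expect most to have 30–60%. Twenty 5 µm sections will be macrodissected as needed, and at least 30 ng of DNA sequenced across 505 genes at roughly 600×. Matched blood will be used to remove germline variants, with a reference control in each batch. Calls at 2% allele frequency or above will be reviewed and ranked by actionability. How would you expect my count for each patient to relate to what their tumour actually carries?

Let's follow the aspirate through processing. Formalin fragments DNA and deaminates cytosine, creating false C-to-T changes. To inflate our count, these must reach 2%, survive review and hit an actionable site. With at least 30 ng and roughly 600× coverage, that should be rare. Paraffin and solvents are removed during extraction, and we sequence unstained sections.

The clotting plasma sometimes used for cell blocks, processing baths and microtome can introduce someone else's DNA, which matched blood won't subtract. However, that mostly adds ordinary germline polymorphisms. A false driver would require appreciable carryover from another mutant tumour, and foreign alleles would usually reveal it.

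Could we miss real drivers? At 30–60% tumour, a clonal heterozygous mutation sits near 15–30% allele frequency. Even at 10% tumour we expect about 5%, or 30 reads, so only borderline blocks with overestimated purity or poor DNA are vulnerable. A needle can miss subclones, but actionable drivers in untreated lung adenocarcinoma are usually early and shared throughout the tumour.

We should expect the count to match the tumour's actionable substitutions and small indels in nearly all patients, usually zero or one and occasionally two. A zero still allows a fusion or amplification, which you aren't counting.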